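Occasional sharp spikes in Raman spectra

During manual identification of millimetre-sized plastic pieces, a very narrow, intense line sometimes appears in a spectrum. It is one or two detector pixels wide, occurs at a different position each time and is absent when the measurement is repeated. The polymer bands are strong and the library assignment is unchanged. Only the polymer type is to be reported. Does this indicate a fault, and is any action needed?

No, this isn't a fault. These are almost certainly cosmic ray spikes, produced when an energetic particle strikes the detector. They are routine in Raman spectroscopy and become more frequent with longer exposures. A faulty pixel would recur at the same position, and a real band would be wider and reproducible.

Since the polymer bands are strong and the assignment is unchanged, you can report the polymer types as they stand, with no need to remeasure.

If a spike ever lands on a diagnostic band, or you want a clean spectrum for a figure, repeat the acquisition or switch on the software's cosmic ray removal, which usually works best with two or three accumulations.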